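Read hastily, a voltage-dye map of a mouse heart can suggest that excitation reaches the right ventricle late. But that wall is thin, and light from the septum behind it probably adds a slow second rise, shifting the measured time. Electrodes provide an independent test of the delay.

Similarly, RNA purified with virus shells looks like their cargo, although cellular RNA survives the same procedure without shells. Processing virus-free cells reveals this background. In each case, something close by is attributed to the structure under study.

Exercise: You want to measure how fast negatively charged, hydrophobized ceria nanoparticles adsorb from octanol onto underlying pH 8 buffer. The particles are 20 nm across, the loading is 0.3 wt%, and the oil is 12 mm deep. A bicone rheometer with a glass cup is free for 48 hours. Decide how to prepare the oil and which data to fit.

Solution: The bicone cannot resolve the interface from what lies just above it. The adsorbed film corresponds to the heart wall or shell, and any sediment to the septum or cellular RNA. Fitting the whole curve could turn a settling rate into an adsorption rate.

Negative silica in octanol can settle onto a repelling interface and give a ceaseless rise in modulus, probably because dissolved water makes it aggregate. Presaturating may thus increase the artifact. Whether ceria does likewise needs testing, and a single-particle Stokes velocity won't decide it, because aggregates fall much faster.

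To expose the background, stand dispersions for 48 hours in dry, partly wet and saturated octanol, and dry octanol over buffer, 12 mm deep in glass. Track haze and the mass concentration lost, Δc. Estimate deposited monolayers as N ≈ ΔcH/(0.6ρd), with oil depth H, particle density ρ and diameter d. If water promotes settling, start with dried oil. For the independent test, measure pendant drop tension against a particle-free blank. Fit only data preceding appreciable deposition, and call the result an adsorption rate only if tension supports it.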